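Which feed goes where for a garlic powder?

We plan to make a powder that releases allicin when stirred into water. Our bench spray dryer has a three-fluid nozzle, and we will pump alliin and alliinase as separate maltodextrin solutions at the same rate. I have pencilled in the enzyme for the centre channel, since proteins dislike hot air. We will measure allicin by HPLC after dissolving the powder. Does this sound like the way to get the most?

Best answer: Swap the lines, so that alliin runs through the centre and alliinase through the outer channel. That arrangement reaches the theoretical yield, while yours gives over a fifth less allicin.

The protection you have in mind buys very little, because alliinase keeps nearly all its activity through mild drying in maltodextrin. What an enzyme-inside powder lacks is usable alliin, so even adding fresh enzyme to the dissolved powder won't bring the yield back. The alliin probably reacts during drying and the allicin is lost, though that is unproven.

Make both feeds in 3% w/w maltodextrin. Use alliin at 1–4% of the carrier mass, with one part enzyme to ten parts alliin by mass. Pump each feed at 2.5 mL/min, set the inlet to 120 °C and keep the outlet at or below 50 °C. Seal the powder dry.

For your HPLC measurement, let the solution stand for an hour and compare it with the maximum of 0.46 mg allicin per mg alliin. Connect the enzyme to the outer port from your first run.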